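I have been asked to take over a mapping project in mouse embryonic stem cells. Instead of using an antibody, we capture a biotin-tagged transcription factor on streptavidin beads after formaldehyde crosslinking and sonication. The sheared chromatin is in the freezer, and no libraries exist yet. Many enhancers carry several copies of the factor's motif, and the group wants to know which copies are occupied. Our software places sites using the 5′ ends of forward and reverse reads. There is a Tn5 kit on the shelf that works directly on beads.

The kit would save time, but I need to think about where my positional information comes from. Every fragment captured through the factor spans the crosslink, so its forward 5′ end lies left of the site and its reverse end lies right. That holds for streptavidin just as for an antibody.

On-bead Tn5 sounds as though it should cut closer to the protein. In practice it puts both strands' ends on both sides, probably because it holds cut pieces together through the washes. It can also favor long fragments, and it has sequence preferences. More enzyme does little, and a 9 bp duplication correction cannot unmix strands. So my main decision is to ligate adapters to the sonicated ends.

1. I will check that all samples are sheared consistently short, since the breakpoints set my resolution.
2. After capture, I will reverse crosslinks to release the DNA, purify it, end-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR.
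3. I will remove adapter dimers without losing short inserts, by gel if necessary, and sequence paired-end.
4. Around strong, isolated motifs, I will plot each strand's 5′ ends in 200 bp and 2 kb windows. The wide view exposes shoulders. I expect a forward lobe on the left and a reverse lobe on the right.
5. I will measure their separation d, shift forward ends right and reverse ends left by d/2, smooth, and take summits.
6. I will set my assignment tolerance from summit-to-motif distances and replicate agreement, reporting closer copies as unresolved.

The evidence against tagmentation covers few factors, so I will start with a pilot. After subtracting background, I will calculate (forward ends left of the motif + reverse ends right of it)/(all ends in the window). Near 1 means clean separation, and 0.5 means complete mixing. If the group needs near-base positions, we will need something like ChIP-exo.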